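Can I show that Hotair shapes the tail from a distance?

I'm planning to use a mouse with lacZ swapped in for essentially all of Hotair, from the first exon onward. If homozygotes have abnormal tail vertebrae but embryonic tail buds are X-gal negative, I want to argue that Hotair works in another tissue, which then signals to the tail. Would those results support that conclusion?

No. Your argument needs the tail bud to lack Hotair RNA, and the RNA is expressed there. The 2.3 kb lacZ replacement from exon 1 produces abnormal vertebrae while failing to report expression, and a separately made version risks the same. You could get your result with no distant signal at all.

Use the entire design that replaces 0.43 kb from exon 2, which stains the tail bud and gives the same defect. Match heterozygote staining to Hotair in situ hybridization around day 12.5, and build your model on that map.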